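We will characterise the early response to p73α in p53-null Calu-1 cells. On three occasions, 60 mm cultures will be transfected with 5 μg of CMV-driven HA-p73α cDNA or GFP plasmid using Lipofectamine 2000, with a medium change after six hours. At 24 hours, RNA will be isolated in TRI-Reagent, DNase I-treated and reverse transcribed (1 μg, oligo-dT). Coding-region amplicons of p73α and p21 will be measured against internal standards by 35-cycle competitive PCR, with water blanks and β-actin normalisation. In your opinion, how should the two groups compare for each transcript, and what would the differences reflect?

Competitive PCR amplifies target and standard together, so their ratio remains informative even at 35 cycles. A coding-region amplicon cannot distinguish p73α cDNA from transfected plasmid, and water blanks would not reveal that carryover. However, TRI-Reagent extraction followed by DNase removes most plasmid, and the remainder should be small beside abundant CMV-driven message.

p73α should therefore be far higher than in GFP cultures, reflecting transgene transcription. p21 should also rise, probably by roughly a few-fold depending on transfection efficiency, because full-length p73α activates the p53 response elements in its promoter. Both groups share the stress of lipofection, so this difference reflects p73α-driven induction of endogenous p21 without p53.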